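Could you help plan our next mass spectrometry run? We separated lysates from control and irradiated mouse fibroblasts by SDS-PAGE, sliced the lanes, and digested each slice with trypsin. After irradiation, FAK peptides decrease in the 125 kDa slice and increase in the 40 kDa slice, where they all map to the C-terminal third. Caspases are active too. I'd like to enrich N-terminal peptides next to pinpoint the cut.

Spend the next run testing whether the small species needs FAK at all. DNA damage can induce FRNK from an internal promoter while FAK is separately lost. FRNK matches FAK's C-terminal third, so shared peptides cannot distinguish it from a fragment, whatever the caspases are doing.

1. Obtain FAK-null fibroblasts whose upstream disruption leaves FRNK's transcription unit intact.
2. Irradiate them alongside wild-type cells, keeping untreated controls.
3. Quantify the same peptides in both slices.

A 40 kDa increase without any parent establishes separate synthesis. Pursue the cut only if that increase requires FAK.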